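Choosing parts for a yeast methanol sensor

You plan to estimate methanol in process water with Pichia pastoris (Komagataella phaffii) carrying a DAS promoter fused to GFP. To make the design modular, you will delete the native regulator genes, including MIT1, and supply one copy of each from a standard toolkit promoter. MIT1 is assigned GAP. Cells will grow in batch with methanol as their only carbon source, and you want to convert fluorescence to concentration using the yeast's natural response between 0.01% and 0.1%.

What to expect: One GAP-driven MIT1 gives slow methanol growth and reduced DAS transcription, even in a strain that thrives on glucose. The natural concentration response, which peaks at about 0.1%, is lost.

Cause: The cassette produces too little Mit1. Formaldehyde is also slow to clear, and if it reaches harmful levels, it could explain part of the growth defect.

Why more copies fall short: A second GAP-driven copy repairs growth, but neither DAS nor alcohol oxidase regains its normal concentration response. Your calibration depends on that response.

What to do:

1. Retain one MIT1 copy under its own promoter, which preserves the response.
2. Move other regulators one at a time, as they may or may not tolerate toolkit promoters.
3. After each change, grow two or three copy-verified clones for several days beside a reporter strain with native regulators, using methanol alone.
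4. Compare growth and fluorescence per cell across your range and above it, and undo any change that distorts the curve.

Take GAP-MIT1 off the parts list and calibrate with native MIT1.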